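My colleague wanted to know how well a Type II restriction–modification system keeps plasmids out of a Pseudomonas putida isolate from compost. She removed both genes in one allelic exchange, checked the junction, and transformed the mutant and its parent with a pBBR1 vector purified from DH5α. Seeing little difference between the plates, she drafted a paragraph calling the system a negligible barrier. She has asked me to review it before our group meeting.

The deletion took the methyltransferase with it, and DH5α plasmid carries Dcm methylation. That combination matters because host methylation can keep a Type IV nuclease silent. Once released, this enzyme could destroy the methylated vector and conceal the benefit of losing the original endonuclease. Evidence for such swaps is limited, but her plates cannot exclude one. The draft should call the system's contribution undetermined.

My main request is a strain with an inactive endonuclease and intact methylation. Its colonies per microgram of unprotected vector, divided by the parent's, give fold restriction. She should compute the interval on the log scale and reserve "negligible" for a narrow interval around one.

She should also purify the vector from the parent and the two-gene mutant, then test all three preparations in all three recipients. Parent-derived vector should bring the restriction ratio near one. If it performs much worse than self-derived vector in the two-gene mutant, a replacement barrier is plausible. Supplying the methyltransferase during competent-cell growth should then improve only the methylated preparations, relative to an empty-vector control.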